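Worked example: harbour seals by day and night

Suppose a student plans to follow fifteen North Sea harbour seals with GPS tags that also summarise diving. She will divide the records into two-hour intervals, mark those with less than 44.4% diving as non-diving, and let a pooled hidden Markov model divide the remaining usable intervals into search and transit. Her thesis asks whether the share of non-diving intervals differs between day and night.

The non-diving label is assigned from the dive record before any model is fitted. It enters the model as a fixed state and comes out unchanged, and it is the only part of the budget that the thesis uses.

The number of movement states matters when the question concerns search or transit. In pooled models of these seals, a lone search state leaves some slow, winding movement in transit, and a second raises labelled search by different amounts in different animals. All of that relabelling takes place among the diving intervals. It alters neither the numerator nor the denominator of the student's proportion, so she can proceed in the ordinary way.

1. Align positions and dive summaries on the same two-hour grid.
2. Mark an interval as unknown when its dive summary is absent or it lies in a location gap exceeding six hours. Leave these intervals out of the calculation, so that missing records are not mistaken for an absence of diving.
3. Apply the threshold to the rest. An interval is non-diving when dives fill under 44.4% of it, which is about 53 minutes.
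4. Assign each interval to day or night according to whether the sun is above the horizon at its midpoint, using the seal's position.
5. For each seal and period, divide the number of non-diving intervals by the number of all known intervals.
6. Subtract each seal's daytime share from its night-time share. Working with one difference per animal avoids treating successive intervals as independent replicates.
7. Calculate the mean of the fifteen differences and its confidence interval, and plot the paired values.

The student should keep her planned model and report the day–night difference in non-diving time, along with the threshold that defines it.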